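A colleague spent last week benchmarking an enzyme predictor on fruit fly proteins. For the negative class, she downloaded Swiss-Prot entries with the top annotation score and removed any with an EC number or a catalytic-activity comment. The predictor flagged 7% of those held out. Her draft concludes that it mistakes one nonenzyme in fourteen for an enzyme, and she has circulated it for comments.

The conclusion goes beyond the data, because two empty fields do not show that a protein cannot catalyze a reaction. The annotation score only reflects how much is recorded. Any enzyme that survived her filter counts against the predictor when it is correctly recognized.

Before revising, she should collect the latest names, families, EC and reaction fields, Gene Ontology terms, qualifiers and cautions for all negatives, including unflagged ones. Without viewing predictions, she should deal first with pseudoenzymes, inhibitors and noncatalytic subunits. Explicit catalytic annotation then earns the grade "enzyme", and a suggestive name, family or tentative statement earns "likely enzyme". "Nonenzyme" needs a known noncatalytic role with no sign of catalysis. Thin or contradictory records remain "uncertain".

After spot-checking each grade, she should compare their held-out counts, average probabilities and flagged fractions. An excess of calls in the first two grades would implicate the labels. The 7% can stay as the call rate among proteins without enzyme annotation, alongside the nonenzyme rate with and without uncertain entries. Until then, the draft should say that 7% may overstate the error on true nonenzymes.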